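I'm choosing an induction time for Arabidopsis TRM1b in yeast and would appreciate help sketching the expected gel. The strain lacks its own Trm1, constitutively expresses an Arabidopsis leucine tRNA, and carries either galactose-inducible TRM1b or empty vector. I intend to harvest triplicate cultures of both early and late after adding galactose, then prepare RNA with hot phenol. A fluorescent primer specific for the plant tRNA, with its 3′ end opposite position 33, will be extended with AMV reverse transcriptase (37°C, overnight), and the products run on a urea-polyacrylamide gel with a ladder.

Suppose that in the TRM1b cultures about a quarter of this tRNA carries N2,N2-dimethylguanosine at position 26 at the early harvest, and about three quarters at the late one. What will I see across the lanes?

You should see a band six nucleotides longer than the primer in the TRM1b lanes, modest early and strong late, with little or nothing at that position in the empty-vector lanes at either time. Longer read-through products will show the opposite pattern: strongest with empty vector, somewhat reduced in the early TRM1b samples and weakest in the late ones. Unused primer will run at the bottom of every lane, and the triplicates should look alike.

The two methyl groups on G26 prevent normal pairing with C, so AMV reverse transcriptase copies positions 32 through 27 and then stalls. On unmodified molecules it can continue towards the 5′ end, giving a full-length product roughly 32 nucleotides longer than the primer, depending on D-loop length.

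Could structure, breakage or another modification produce the same short band? They may add faint stops, but the empty-vector cells contain the same tRNA and the same other modifying enzymes, and share the galactose exposure and extraction. With yeast Trm1 absent, their lanes show that background directly at each harvest. It would not account for a strong band at position 27 that grows only with TRM1b.

Divide the stop signal by the sum of that band and all longer products in each lane. Expect roughly 25% early and 75% late, about a threefold rise, making the late harvest the choice if you want mostly modified tRNA.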